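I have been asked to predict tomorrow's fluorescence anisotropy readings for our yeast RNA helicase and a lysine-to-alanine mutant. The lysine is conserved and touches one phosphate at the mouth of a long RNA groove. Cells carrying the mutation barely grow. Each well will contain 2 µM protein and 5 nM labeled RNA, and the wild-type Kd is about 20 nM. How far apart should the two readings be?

The growth defect tempts me to predict a reading near that of free RNA. But the rest of the groove is still there to hold the strand, so I should start from a modest affinity loss.

Would I even see it? With trace RNA, the fraction of RNA bound is approximately P/(P + Kd), where P is the protein concentration. Wild type gives 2000/2020, or 99%. A mutant ten times weaker gives 2000/2200, or 91%. I will therefore predict nearly matching readings. There are no washes here to magnify a faster dissociation rate.

I would lower that prediction if the lysine were buried or recognized a base, or if the mutant misfolded. I will look at the structure again and run a thermal melt.

Matching wells will only tell me that binding persists. The experimental support for this expectation is thin, and results differ between labs, so I will also titrate both proteins from 1 nM upward, using less probe, and fit each Kd. If those are close too, I will ask whether this exposed lysine contacts a partner protein.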